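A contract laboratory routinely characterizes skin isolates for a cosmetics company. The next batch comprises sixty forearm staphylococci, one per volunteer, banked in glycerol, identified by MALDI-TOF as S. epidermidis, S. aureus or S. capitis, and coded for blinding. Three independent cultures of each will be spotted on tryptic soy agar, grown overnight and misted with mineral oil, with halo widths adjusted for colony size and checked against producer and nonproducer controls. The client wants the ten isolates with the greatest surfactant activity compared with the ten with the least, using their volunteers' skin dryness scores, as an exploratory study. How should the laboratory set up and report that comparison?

The groups will be only as good as the ranking, so what besides activity could widen a halo? A surfactant has to travel across the agar to reach the oil droplets. Staphylococci make different mixtures of surfactant peptides, and a soluble one may travel far while a potent but hydrophobic one stays beside the colony. An active isolate could therefore land in the bottom ten. How often that would happen is uncertain, but replicates, controls and colony-size adjustment would not reveal it.

Before forming groups, the laboratory should measure all sixty in a way that needs no movement across agar. It can suspend unsprayed colonies in water at matched density and measure how far drops spread on Parafilm, alongside water and detergent controls. It should report both rankings and retest isolates that disagree, all before unblinding. The exploratory dryness comparison should use the drop extremes, labelled as activity recoverable from colonies and with species shown. The halo results belong beside it as a separate measure of surface reach.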